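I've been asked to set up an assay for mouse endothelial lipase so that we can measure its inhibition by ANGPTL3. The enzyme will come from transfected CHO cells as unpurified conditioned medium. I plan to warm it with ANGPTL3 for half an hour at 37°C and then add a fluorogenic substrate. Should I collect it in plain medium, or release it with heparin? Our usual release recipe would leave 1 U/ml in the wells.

Plain medium is likely to give me little enzyme, so I want heparin. What matters most is how much reaches the wells. With unpurified human enzyme from HEK 293T cells, 1 U/ml blocks inhibition by mouse ANGPTL3. It can also cut the half-life at 37°C by roughly 40%, for reasons nobody knows. My mouse enzyme may behave differently, but I risk missing real inhibition and, against a heparin-free baseline, scoring decay as inhibition.

Harvesting at 0.1 U/ml and diluting 12.5-fold gives 0.008 U/ml, which leaves the human enzyme responsive. Whether that trace alters half-life is unsettled, so every well must get the same amount. I'll hold the medium on ice, give all wells the same 30 minutes at 37°C, and calculate 1 − (rate with ANGPTL3 / rate without).

On the first plate I'll also run a pair at 1 U/ml, with and without ANGPTL3, to see whether our usual recipe interferes. For the working assay, I'm choosing the 0.1 U/ml harvest followed by dilution.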